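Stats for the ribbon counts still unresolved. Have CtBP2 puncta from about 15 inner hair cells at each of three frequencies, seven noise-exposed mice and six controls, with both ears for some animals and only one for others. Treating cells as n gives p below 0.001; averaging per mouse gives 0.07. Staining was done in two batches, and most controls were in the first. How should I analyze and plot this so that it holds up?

Use a mixed model with mouse as the independent unit, and expect an answer closer to 0.07. The cell-level p value is pseudoreplication.

In R, fit ribbons ~ group * frequency + batch + (1 | mouse/ear/image) with lmerTest, treating frequency as categorical and using Kenward-Roger degrees of freedom. Add a mouse-by-frequency random intercept, and drop the ear or image term if its variance cannot be estimated. This accommodates unequal numbers of ears. Report differences with 95% confidence intervals and Holm correction across the three frequencies. A simpler, equally defensible option is repeated measures analysis of each mouse's mean at each frequency, including batch.

Batch is the bigger weakness. Adjustment only works if the groups overlap within batches, and one or two overlapping animals give little assurance. Compare groups within each batch and report results with and without adjustment. If overlap is poor, stain any spare ears together or run a balanced cohort, with its size fixed beforehand. Count blind, ideally including GluA2 to identify paired synapses.

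Plot ribbons per cell against frequency, with one prominent point per mouse, symbols indicating batch, and group means with confidence intervals. Individual cells can sit faintly behind. Noise damage is often frequency specific, so your overall average may be diluting a real loss.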